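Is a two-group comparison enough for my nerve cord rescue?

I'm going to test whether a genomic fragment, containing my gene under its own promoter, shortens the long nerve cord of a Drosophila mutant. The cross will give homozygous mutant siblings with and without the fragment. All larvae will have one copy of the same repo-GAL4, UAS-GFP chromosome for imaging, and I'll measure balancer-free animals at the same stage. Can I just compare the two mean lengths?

Yes, you can. Rescue comparisons become misleading when the rescued animals carry a driver chromosome that the comparison mutants lack. That chromosome can worsen the phenotype and offset the benefit of the transgene.

In your cross, every larva has the same driver chromosome and reporter at the same dose, so any effect they have on the mutant cord is already in your baseline. Subtract the mean length with the fragment from the mean without it, and report the confidence interval. If the interval lies above zero, conclude that the fragment shortens the cord in these mutants.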